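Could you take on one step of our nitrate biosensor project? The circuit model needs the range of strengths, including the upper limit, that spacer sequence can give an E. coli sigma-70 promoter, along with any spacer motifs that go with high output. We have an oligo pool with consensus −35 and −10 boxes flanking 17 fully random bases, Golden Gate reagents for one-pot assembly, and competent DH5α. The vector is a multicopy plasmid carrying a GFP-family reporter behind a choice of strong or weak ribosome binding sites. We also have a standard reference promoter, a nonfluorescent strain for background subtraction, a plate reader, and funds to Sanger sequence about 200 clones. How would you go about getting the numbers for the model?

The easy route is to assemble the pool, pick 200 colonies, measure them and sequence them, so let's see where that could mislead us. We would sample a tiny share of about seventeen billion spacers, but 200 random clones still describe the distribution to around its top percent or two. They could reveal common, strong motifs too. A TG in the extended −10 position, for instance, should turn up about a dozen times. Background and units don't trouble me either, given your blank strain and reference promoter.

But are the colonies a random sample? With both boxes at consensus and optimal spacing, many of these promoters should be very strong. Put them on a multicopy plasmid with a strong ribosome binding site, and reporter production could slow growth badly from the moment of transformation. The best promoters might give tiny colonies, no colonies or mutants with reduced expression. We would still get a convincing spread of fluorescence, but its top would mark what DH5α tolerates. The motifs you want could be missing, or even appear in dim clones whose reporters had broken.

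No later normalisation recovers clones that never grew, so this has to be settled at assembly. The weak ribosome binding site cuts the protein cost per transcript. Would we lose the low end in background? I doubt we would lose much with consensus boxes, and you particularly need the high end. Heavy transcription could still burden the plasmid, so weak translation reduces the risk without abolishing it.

How would we know whether the remaining risk had materialised? A plate holding a fifth of the expected variants could still supply 200 healthy green colonies. Calling the maximum a lower bound would cover one number, but the distribution and motifs would be distorted too. If strong transcription kills, spacers that restrain it become common, even among the brightest survivors, and we could recommend the very sequences that hold output down.

That calls for a baseline without promoter activity. I'd build the library with the weak site and also clone the random spacer between scrambled boxes, running three assemblies of each with matched DNA and the same competent cells. Library colony yield divided by control yield then estimates survival. I'd divide the sequencing between about 150 library clones and 50 controls, picked regardless of size or brightness. Uneven oligo synthesis should skew both sets, whereas selection on promoter activity should skew only the library.

Strength would be background-subtracted fluorescence production per unit of cell density in exponential growth, relative to the reference with the same weak site. If yields and spacer composition agree, your model gets that distribution and its motifs. If colonies are missing or a motif is strongly enriched, it gets a range labelled as what this construct tolerates, with the true ceiling unknown and that motif flagged as possibly weakening.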